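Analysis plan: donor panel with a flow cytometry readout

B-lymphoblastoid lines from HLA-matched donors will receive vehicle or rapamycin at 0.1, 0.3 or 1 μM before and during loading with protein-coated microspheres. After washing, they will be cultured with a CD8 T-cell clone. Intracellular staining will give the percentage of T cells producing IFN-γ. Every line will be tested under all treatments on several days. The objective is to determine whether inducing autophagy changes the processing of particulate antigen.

Expected direction. We anticipate a net reduction. Rapamycin treatment of presenting cells can depress IFN-γ despite washout and apparently normal viability, uptake and MHC-I, including responses that require no processing. Intracellular staining also depends on T-cell activation, so a microsphere comparison alone cannot meet the objective. Because the supporting evidence is limited, a pilot will check the direction.

Matched arms. Each line and treatment will also be tested with minimal peptide. Both antigens will be titrated under vehicle to similar, subsaturating responses. This is essential, since saturating peptide could make general suppression appear specific to microspheres.

Endpoints. After subtraction of no-antigen background, R will be the response with drug divided by the response with vehicle, within each line, day, dose and antigen. The primary endpoint will be D = ln(R for microspheres) − ln(R for peptide), which assumes that general suppression acts proportionally on both arms.

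Replication. Each line will require about 8(s/d)² + 2 independent experiments for 80% power at two-sided α = 0.05, where s is the pilot standard deviation of D and d is the log effect sought. The calculation will be repeated with ln(R) for the net reduction.

Testing. Mean D will be tested directly against zero in each line and reported with its confidence interval. The primary dose will be 0.3 μM.

Supporting measurements. Labelled-microsphere uptake and surface MHC-I will accompany every treatment. To assess carryover, supernatant from washed, treated cells will be added to T cells stimulated by untreated, peptide-loaded cells.

Interpretation. Parallel reductions will be reported as consistent with general suppression, leaving the role of autophagy open. Only a nonzero D unexplained by uptake will support altered processing. Confirmation will require a second perturbation with identical controls, since starvation, for example, can itself increase uptake.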